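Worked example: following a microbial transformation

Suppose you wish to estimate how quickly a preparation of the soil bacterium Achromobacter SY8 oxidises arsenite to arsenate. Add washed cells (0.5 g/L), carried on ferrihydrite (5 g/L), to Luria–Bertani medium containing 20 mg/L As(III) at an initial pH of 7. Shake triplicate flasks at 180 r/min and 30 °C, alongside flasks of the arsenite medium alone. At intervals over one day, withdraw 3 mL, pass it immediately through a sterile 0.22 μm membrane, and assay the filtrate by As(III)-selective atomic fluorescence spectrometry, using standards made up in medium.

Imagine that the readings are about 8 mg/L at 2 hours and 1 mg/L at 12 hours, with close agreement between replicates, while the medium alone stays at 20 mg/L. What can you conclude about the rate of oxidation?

The assay measures only As(III) that passes through the filter. Arsenite can therefore disappear from the reading by being oxidised or by binding to a solid that the membrane retains, and ferrihydrite adsorbs arsenite strongly at pH 7. Binding all the arsenic here would require just 4 mg per gram of ferrihydrite, whose capacity is roughly tens of milligrams per gram. Uptake takes minutes to hours, so adsorption alone could account for both the 60% loss at 2 hours and the 95% loss at 12 hours.

The medium-only flasks contain no ferrihydrite and cannot distinguish these explanations. Close replicates show only that the removal is reproducible.

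You therefore cannot obtain an oxidation rate, or even establish that oxidation occurred. The initial figure of about 6 mg/L per hour describes removal from solution. To measure oxidation, determine As(III) and As(V) in both the filtrate and an extract of the solids made under conditions that preserve oxidation state. Then follow total As(V) formation against controls containing ferrihydrite alone and ferrihydrite with killed cells.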